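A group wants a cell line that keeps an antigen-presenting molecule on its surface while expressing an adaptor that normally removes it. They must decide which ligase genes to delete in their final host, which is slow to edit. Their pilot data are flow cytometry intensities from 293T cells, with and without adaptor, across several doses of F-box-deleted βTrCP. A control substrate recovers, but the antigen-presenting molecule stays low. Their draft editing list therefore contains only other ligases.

The right list depends on what those intensities measure. Let B be the background-corrected signal without adaptor. In a simple steady-state model, the target leaves the surface at basal rate k. The adaptor adds a βTrCP-dependent rate d and an independent rate u, giving a signal of Bk/(k + d + u). Dividing the signal without adaptor by the signal with it gives

R = 1 + (d + u)/k.

Treatments can shift B, so every treatment and line needs its own pair of measurements.

A dominant negative leaves some fraction f of the dependent route working, so R = 1 + (fd + u)/k. An unchanged R can mean either that d is zero or that f is near one. The control cannot distinguish these, because f depends on the substrate and readout and can stay high at every dose. Why and how often this happens are unsettled. The draft list may thus omit the very gene needed.

The solution is to eliminate d in the pilot cells.

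1. Check that MLN4924 and dominant-negative Cullin1 both rescue, implicating an SCF ligase.
2. Knock out both βTrCP paralogs, since either may contribute to d, and sequence all alleles. R should fall to 1 + u/k.
3. Stably restore each paralog alone. A rebound in R excludes clonal artifacts and identifies which can supply d. They need not be equivalent.
4. Test a ligase-binding adaptor mutant in every line. If it lacks only d, it will match wild type in the knockout and differ after add-back. A persisting gap may mean that the mutation also alters u through another partner.
5. Include dependent and insensitive controls, titrate the target, and measure total protein alongside surface signal.

List every paralog that restores removal, then confirm the outcome and cell growth in the final host. Pursue other ligases if removal survives a verified double knockout that rescues the dependent control.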